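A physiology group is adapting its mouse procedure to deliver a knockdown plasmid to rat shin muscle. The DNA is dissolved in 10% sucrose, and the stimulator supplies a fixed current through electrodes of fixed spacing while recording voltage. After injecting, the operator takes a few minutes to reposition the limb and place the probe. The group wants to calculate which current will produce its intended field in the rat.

The answer depends on conductance at the instant of the pulse, so settle the timing before choosing the current.

The instrument imposes a current I and supplies whatever voltage the tissue requires, giving V = I/G. For spacing d, the characteristic field is E ≈ V/d = I/(Gd). Dividing by the same expression for uninjected muscle cancels current and spacing, leaving E/E_baseline ≈ G_baseline/G(t), where t is the time since injection.

Sucrose displaces fluid rich in ions, so G initially falls and the field rises. Conductance then recovers, probably because ions diffuse back and the bolus disperses. In mouse muscle, expect a little under half the drop to be gone in a minute and none to remain at five, even with a large injection. A current calculated from a fresh bolus will therefore give too weak a field a few minutes later.

This leads to the following procedure.

1. Position the limb first, and measure G_baseline = I/V with the intended electrodes and pulse settings.
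2. Attach the electrodes to the needle and arm the stimulator, leaving room for about double the baseline voltage.
3. Inject and pulse at once, with the contacts centered in the bolus. This step matters most, since in mice a minute's wait can halve expression.
4. Calculate G(t) from the delivered current and voltage. If it is not below baseline, assume no enhancement and examine delay, placement and leakage.
5. Treat separate pilot muscles at zero, one and five minutes, measuring conductance and reporter expression. The mouse evidence is slim, and rat perfusion, volume and geometry may change the rate.
6. Choose I ≈ E_target × d × G(t). If some delay is unavoidable, use the conductance measured at that delay, then record and reproduce it in every rat.

Measured conductance also includes the electrode interfaces, so treat the calculated field as an estimate.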